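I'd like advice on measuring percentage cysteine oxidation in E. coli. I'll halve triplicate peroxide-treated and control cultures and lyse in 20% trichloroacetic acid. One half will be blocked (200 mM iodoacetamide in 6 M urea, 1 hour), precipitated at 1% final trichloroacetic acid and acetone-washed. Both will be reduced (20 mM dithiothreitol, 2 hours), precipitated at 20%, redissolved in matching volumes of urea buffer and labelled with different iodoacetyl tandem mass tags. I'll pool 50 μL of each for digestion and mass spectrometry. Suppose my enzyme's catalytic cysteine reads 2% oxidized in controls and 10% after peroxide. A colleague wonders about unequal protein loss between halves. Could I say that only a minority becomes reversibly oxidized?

Let's write down what we actually measure. The blocked half gives oxidized cysteine and the other half gives the total, so our reading equals the true oxidized fraction multiplied by the blocked half's recovery relative to the other. Pooling equal volumes assumes that this relative recovery is one.

How far off would it have to be? For a true 50% to read as 10%, we would need to recover only a fifth as much blocked protein. An ordinary extra precipitation might lose roughly 10–30%, making the true value 11–14%, and our conclusion would be safe.

But our extra precipitation uses only 1% trichloroacetic acid, starting from 6 M urea. That is about 60 mM acid, far below the usual 10–20%. Any buffer will neutralize some of it, and urea helps keep unfolded protein dissolved. We could readily discard most of the enzyme in the supernatant, so a fivefold loss is credible. The later 20% precipitation cannot recover what we have already poured away, and only the numerator suffers this loss.

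Suppose we retain 15%. Our readings of 2% and 10% would then mean about 13% and 67%. The triplicates could agree closely because they all share the same step. The fivefold rise would survive if treated and control samples lost the same proportion, but the absolute percentages would not.

So we can't yet say that only a minority becomes reversibly oxidized. The 10% is probably an underestimate, and whether the truth exceeds half needs a recovery measurement. We should dilute the urea, precipitate at 20%, and take both halves through identical steps, omitting only the iodoacetamide from one. We should then measure protein before pooling and check this enzyme's recovery in each half, by immunoblot or its cysteine-free peptides. That check must precede pooling, because those peptides carry no tag to identify their half.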